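This guidance is for assigning a GAL4-driven phenotype to a glial subtype in the early Drosophila larval brain. Taking a driver's conventional label at face value can make the conclusion too narrow. In brain hemispheres of larvae fed for 24 hours after hatching at 25°C, the "subperineurial" driver moody-GAL4 labels most subperineurial glia and also almost half of neuropil glia, though no other glia. Expect roughly 15 unintended cells among a hemisphere's 100 or so glia. Likewise, the "cortex" driver NP0577-GAL4 labels all cortex glia plus some other glia.

The moody-GAL4 driver is probably active in both subperineurial and neuropil glia at this stage, in which case a phenotype could arise in either. However, reporter left over from the embryo, or weak GAL4 activity, could mark cells that receive too little effector to matter. Labeling makes a population a candidate without showing that it causes the phenotype.

Check your own stock by crossing it to a nuclear reporter such as UAS-histone-RFP and staining for the glial marker Repo, matching your assay's age, diet and temperature. In about ten hemispheres, classify every Repo-positive nucleus independently of the reporter, then calculate the fraction of each subtype that is labeled and the fraction of labeled cells that belong to the intended subtype. One way to classify them is by position and morphology: subperineurial glia lie at the brain surface, cortex glia among neuroblasts and neuronal cell bodies, and neuropil glia at the neuropil border.

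If other glia are substantially labeled, first widen the conclusion, for example to "the gene is required in moody-GAL4-expressing cells, which here include subperineurial glia and some neuropil glia." Where the subtype matters, try repeating the manipulation with a verified driver or GAL80 that spares neuropil glia. A phenotype that persists supports the subperineurial attribution.

These patterns apply to the brain hemispheres of fed, day-old larvae. For other stages, starved larvae or the ventral nerve cord, make the same inexpensive count before naming a subtype.

The conventional label is adequate when your counts show labeling confined to that subtype, and subtype mapping is unnecessary if you claim only a general glial requirement. Otherwise, count first and attribute the phenotype to the labeled populations as a group until an experiment separates them.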